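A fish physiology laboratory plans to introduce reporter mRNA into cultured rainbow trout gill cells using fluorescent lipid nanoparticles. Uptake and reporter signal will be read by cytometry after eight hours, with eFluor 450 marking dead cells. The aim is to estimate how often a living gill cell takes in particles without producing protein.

Before counting particle-positive, reporter-negative cells as living, we will back-gate them onto scatter and check unfixed treated aliquots with propidium iodide and Annexin V. Lipid nanoparticles can rapidly create damaged cells with low forward scatter, nearly normal uptake and little expression. Those stains detect essentially all of them, whereas eFluor 450 may miss about half. This is unestablished in trout, so we will compare the stains directly. Shifted, stain-positive cells will be reported separately as damaged. Only unstained cells in the main population will be considered for delayed expression or poor endosomal escape.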